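After a night in a dialysis bag, a shortened DNA-unwinding enzyme can still separate strands without added ATP. It probably retains nucleotide from the cells that made it. The full-length protein, purified identically, needs ATP, and so gives no warning.

Tobacco cell lysate can build an unnatural amino acid into protein without the engineered enzyme meant to load it onto transfer RNA, probably because plant enzymes do the loading. In both systems, omitting a component fails to omit its function.

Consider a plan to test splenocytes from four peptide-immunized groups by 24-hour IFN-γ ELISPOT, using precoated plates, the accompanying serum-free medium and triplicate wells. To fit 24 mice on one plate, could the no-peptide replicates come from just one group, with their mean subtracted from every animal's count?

Sharing a blank assumes that nothing else replaces the omitted stimulus in any sample. Yet the medium, like the lysate, may supply a substitute, and one group, like the full-length enzyme, cannot vouch for another. Proprietary medium can stimulate cells from a single immunization group, probably through cross-reactivity. A borrowed clean blank would count those spots as recall. Individual blanks would reveal them, but they would mimic activation in vivo, and subtracting them might remove real responders.

Allow more plates, and settle the medium before economizing. No equivalent of dialysis is needed, because base RPMI without serum supports this assay. Supplement it with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics. Give every mouse no-peptide, irrelevant-peptide and matching-peptide wells in both media, and subtract within each animal and medium. If RPMI removes background and preserves the specific response, analyse all four groups in RPMI.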